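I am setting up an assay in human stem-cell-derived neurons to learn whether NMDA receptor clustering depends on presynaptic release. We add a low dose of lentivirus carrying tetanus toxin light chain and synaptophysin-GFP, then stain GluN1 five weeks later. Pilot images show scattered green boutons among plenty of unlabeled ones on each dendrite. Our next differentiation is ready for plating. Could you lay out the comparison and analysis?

The customary approach compares green boutons with unlabeled neighbors, but those neighbors may also be silenced. The light chain is a protease that can deplete VAMP2 while its reporter remains invisible. Rejecting dim boutons cannot remove these cases, and they make a real effect look smaller. Build your assay around controls that contain no toxin.

1. Split each differentiation into sister coverslips. On the same day, give half the toxin virus and half a matched synaptophysin-GFP virus, aiming for equally sparse labeling.
2. Measure GluN1 only at unambiguous contacts with green boutons in both arms. This matters most, because the controls are toxin-free and both samples share any viral preference for particular neuron types.
3. Exclude receiving cells with GFP in the soma or dendrites to reduce the risk of postsynaptic toxin.
4. Stain spare coverslips for bassoon and uncleaved VAMP2, choosing boutons with the VAMP2 channel switched off. Find the fraction lacking VAMP2 among unlabeled boutons in toxin cultures (q), green boutons in those cultures (s), and boutons in toxin-free cultures (b). The silenced share of neighbors is f ≈ (q − b)/(s − b). A neighbor comparison would retain about (1 − f) of the true difference. Measure this yourself, because the evidence is qualitative, comes from one culture system, and may not carry over to your cells.
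5. Verify that depolarization loads FM dye into green control boutons but not green toxin boutons. For a claim about initial receptor clustering, confirm the block before synapses form as well.
6. Compare coverslip means between arms, with differentiation as a block.

Record overall activity in both arms, since separate cultures can develop different firing patterns and this design alone cannot prove synapse specificity. If f turns out to be small, you can add the within-dendrite comparison to address that question.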